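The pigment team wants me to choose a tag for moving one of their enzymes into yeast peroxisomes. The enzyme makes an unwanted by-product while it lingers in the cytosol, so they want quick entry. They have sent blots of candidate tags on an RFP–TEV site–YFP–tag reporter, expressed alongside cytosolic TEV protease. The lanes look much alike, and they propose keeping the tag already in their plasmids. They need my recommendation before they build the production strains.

I cannot recommend keeping that tag on the strength of similar lanes. Peroxisomes take up folded cargo with its partners, so TEV probably enters on the reporter and keeps cutting. That mechanism is unproven, but a blot can miss a tenfold gap in import, and careful quenching cannot undo cuts made in living cells. We could build every production strain around a slow tag.

RFP released inside a peroxisome stays there, so I will ask for the reporter strains and image them live, with identical confocal settings and no saturation. I will outline peroxisomes using YFP, subtract background, and take B as mean peroxisomal RFP over mean cytosolic RFP. Then f = Bv/(Bv + 1 − v) estimates the fraction imported before cleavage. With the volume share v near 0.0085, even B = 4 means only about 3%.

I will recommend the highest f at a matched protease level that leaves both pools measurable. If their production medium changes peroxisome abundance, I will re-estimate v. The winner then needs confirming on the enzyme itself.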